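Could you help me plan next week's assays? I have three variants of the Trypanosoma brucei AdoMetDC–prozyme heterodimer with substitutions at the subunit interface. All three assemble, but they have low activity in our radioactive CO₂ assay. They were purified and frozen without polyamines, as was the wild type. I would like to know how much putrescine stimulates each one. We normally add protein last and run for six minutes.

Change the order so that substrate goes in last, after the protein has spent about two hours at 37°C. Even millimolar putrescine seems to activate this enzyme slowly, so your usual six minutes could make a responsive variant look nearly unresponsive.

1. Dilute each complex in substrate-free assay buffer. Try 50 nM for wild type, and allow up to 15 µM for weak variants.
2. Prepare paired tubes with 4 mM putrescine or buffer, cap them, and give both the full incubation. Basal activity reportedly survives this unchanged.
3. Initiate with a little warm labelled substrate, holding putrescine constant. Seal with the trap immediately and acidify within the linear range.
4. Subtract blanks and divide each treated rate by its partner's rate.

Support for exactly two hours is thin, and your variants may be less stable. Test both tubes at 0, 30, 60, 120 and 180 minutes, and shorten the incubation if the untreated rate drops. Do this on the variants themselves. Wild type gains only about a fifth, whereas some impaired complexes gain twenty- to fortyfold.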